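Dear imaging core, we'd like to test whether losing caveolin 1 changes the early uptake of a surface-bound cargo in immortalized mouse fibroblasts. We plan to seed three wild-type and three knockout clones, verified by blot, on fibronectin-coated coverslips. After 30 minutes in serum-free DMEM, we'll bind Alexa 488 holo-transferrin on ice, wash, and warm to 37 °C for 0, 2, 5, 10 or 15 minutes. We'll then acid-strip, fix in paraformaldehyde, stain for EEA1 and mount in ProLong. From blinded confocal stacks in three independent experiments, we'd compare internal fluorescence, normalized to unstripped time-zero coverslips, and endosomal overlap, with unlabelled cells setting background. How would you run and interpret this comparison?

Transferrin enters mainly through clathrin-coated pits, so the first consideration is whether it suits your question. You are asking whether caveolin 1 loss changes uptake of a surface-bound cargo, and it can answer that. Any effect could be indirect, through membrane tension, lipid composition or adhesion, and would not show that transferrin travels through caveolae.

Different receptor numbers could masquerade as different uptake rates, but normalizing each clone to its own unstripped time-zero coverslips accounts for that. Incomplete stripping could make surface label look internal, particularly beneath well-spread cells. Your stripped zero-minute sample reveals that residue in each genotype, along with any uptake on ice. Serum-free incubation clears competing transferrin, and Alexa 488 is largely insensitive to endosomal pH, which fixation and mounting equalize anyway.

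Chilling can disturb microtubules and briefly delay uptake on rewarming. Both genotypes receive the same treatment, so this defines the conditions of your comparison without undermining it. Recycling matters more for interpretation, because by 10 to 15 minutes some transferrin will have left EEA1-positive endosomes or the cell itself. Your 2 and 5 minute samples mostly reflect entry, so the time course already helps separate these processes. Three clones per genotype also make a single clonal quirk unlikely to drive the result.

I would go ahead as planned, and I am fairly confident the design answers your question. A consistent difference in the internalized fraction at 2 and 5 minutes would support altered early transferrin uptake, while a difference appearing only later would more likely reflect sorting or recycling. EEA1 overlap would indicate whether delivery to early endosomes shifts too. Similar curves would argue against a substantial effect on this cargo under these conditions.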